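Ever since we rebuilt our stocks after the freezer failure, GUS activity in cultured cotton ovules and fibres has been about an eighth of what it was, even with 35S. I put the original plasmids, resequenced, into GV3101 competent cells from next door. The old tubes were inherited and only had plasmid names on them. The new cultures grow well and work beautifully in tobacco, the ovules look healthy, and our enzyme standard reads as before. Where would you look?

I'd look first at the Agrobacterium strain. You restored the plasmids, but nothing says the old tubes held GV3101. My guess is LBA4404, which tends to express much more strongly in cotton, including fibres, so switching to GV3101 could explain your whole drop. EHA105 and AGL1 are also possible. Tobacco is permissive enough to hide differences that matter greatly in cotton, and a drop even with 35S, with healthy ovules and an unchanged standard, fits poorer T-DNA delivery.

Try to identify the old strain from the previous owner, notebooks, theses or antibiotic recipes. Besides the plasmid's selection, gentamicin suggests GV3101 with pMP90, carbenicillin suggests AGL1, streptomycin suggests LBA4404, and rifampicin alone suggests EHA105. Keep any old tubes or plates, because even dead cells can be typed by PCR for the chromosomal background and helper plasmid.

Meanwhile, put your 35S:GUS plasmid into verified LBA4404, EHA105 and AGL1, and compare them with the current GV3101 on one batch of ovules. Check marker compatibility, since AGL1 is already carbenicillin resistant. Use two colonies per strain and about twenty ovules per treatment, split evenly from the same bolls, with identical OD and co-cultivation. Stain some and assay the rest, as fewer blue foci would support poor delivery. Use intron-containing GUS if you can, so that bacteria don't contribute. If one strain restores activity, rebuild all the stocks in it. LBA4404 can also provoke more wound-responsive transcription, so if you study stress-regulated promoters, EHA105 may be the better compromise. Check that in your ovules by qRT-PCR for a wound marker such as GhWRKY40, with and without inoculation.

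If all the strains do badly, look at what else was in that freezer or was replaced afterwards, especially acetosyringone, which cotton depends on more than tobacco does. Make it fresh, use 100 to 200 µM, and co-cultivate at about 22°C and pH 5.5. Remake the hormone stocks and confirm that ovule age is unchanged. Should the old construct lack an intron, some of the earlier signal could also have been bacterial, so check that before chasing the old numbers.

If you need data sooner, bombardment bypasses Agrobacterium and works on cultured ovules. Label the new stocks with both strain and plasmid, and keep duplicates in another freezer.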